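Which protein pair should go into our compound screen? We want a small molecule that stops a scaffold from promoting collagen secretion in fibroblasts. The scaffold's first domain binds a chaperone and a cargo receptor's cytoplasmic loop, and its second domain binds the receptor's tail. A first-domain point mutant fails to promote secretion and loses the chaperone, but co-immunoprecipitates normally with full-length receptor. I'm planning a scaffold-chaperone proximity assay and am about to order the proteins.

Hold the order until you know whether the mutant still binds the receptor's loop. Tail binding alone could explain your normal band. If the loop contact is also broken, you might screen against a chaperone interaction that secretion never needed.

Take the same wild-type and mutant scaffolds used in the secretion assay. Precipitate each with intact receptor, tailless receptor, and receptor with its loop site replaced. Confirm comparable expression and that wild type recovers both altered receptors. The tailless lanes are the ones that decide your purchase.

If both contacts survive separately, the scaffold-chaperone pair is a reasonable choice. If the mutant loses tailless receptor, either lost interaction, or both, could explain the phenotype. In that case, look for mutations or truncations that separate chaperone binding from loop binding, measure secretion with each, and screen the pair whose selective loss reduces it.

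Finally, test a small batch of the purified proteins together, because co-immunoprecipitation does not show that they bind directly or tightly enough for your assay.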